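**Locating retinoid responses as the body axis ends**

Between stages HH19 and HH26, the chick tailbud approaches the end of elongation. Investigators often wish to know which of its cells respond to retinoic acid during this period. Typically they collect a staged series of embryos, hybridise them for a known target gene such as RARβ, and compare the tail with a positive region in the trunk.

A quick reading would declare the late tailbud nearly inactive, and would be wrong. By HH24/25 this tissue expresses the synthesising enzyme Raldh2, has lost the degrading enzyme Cyp26a and releases retinoic acid, yet RARβ stains weakly. A strong trunk signal verifies the probe without establishing that the gene responds in the tail.

Crabp2 reveals the missing activity. Its response elements are direct repeats spaced by one or two bases, whereas the spacing in RARβ is five. Different receptor combinations may read them, although this is unproven.

1. Prepare an antisense Crabp2 probe from the coding region, roughly 414 bases, with short flanks. Verify that the clone is not Crabp1.
2. Hybridise the staged series, and stain matched siblings for Raldh2 and Cyp26a. Retain RARβ only for comparison.
3. Section in medial sagittal, lateral sagittal and transverse planes. Assess mesoderm progenitors and the neural and notochord portions of the chordoneural hinge individually.
4. Check the progression. Expect Crabp2 in mesoderm progenitors but not the hinge at HH19-22. It reaches the neural hinge and most medial progenitors by HH24, and a few distal notochord cells by HH26.
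5. Test dependence on retinoic acid in the tailbud itself. Culture matched HH19-22 explants for 24 hours with vehicle, RAR and RXR antagonists (5 µM), disulfiram (1-10 µM) or all-trans retinoic acid (100 nM). Develop the stains together.

The inhibitors provide the decisive check. Antagonists should weaken staining in roughly three quarters of specimens, and disulfiram should also weaken it. Added retinoic acid should strengthen it, but induction alone does not establish the cause of normal expression.

The supporting evidence is qualitative and comes from small samples, which makes these controls worth repeating. Staining does not measure concentration, Crabp2 may have its own blind spots, and the pattern should not be assumed to hold in mouse.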